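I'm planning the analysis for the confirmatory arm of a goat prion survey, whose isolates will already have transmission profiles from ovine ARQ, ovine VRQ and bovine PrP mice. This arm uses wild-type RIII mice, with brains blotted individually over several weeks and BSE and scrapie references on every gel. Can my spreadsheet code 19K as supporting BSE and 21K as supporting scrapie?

Best answer: Drift between weeks is the obvious concern, and references on every gel deal with it.

Coding identity from one sign can also fail when the host lets another type display it. A zebrafish pacemaker label, for example, highlights the heart's covering cells in a mutant that lacks the pacemaker. Likewise, goat BSE sometimes gives 21K in tgShpIX mice, despite uniform 19K in a line with the same sequence.

That error needs a recipient in which the patterns overlap. Yours are RIII mice, where, on the evidence available, BSE gives 19K and scrapie gives 21K, even CH1641-like scrapie. This is why they serve as a check. Use your coding as planned, with one row per brain. Then set it beside each existing profile, where efficiency lower in VRQ than in both other lines indicates BSE, and report whether they agree.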